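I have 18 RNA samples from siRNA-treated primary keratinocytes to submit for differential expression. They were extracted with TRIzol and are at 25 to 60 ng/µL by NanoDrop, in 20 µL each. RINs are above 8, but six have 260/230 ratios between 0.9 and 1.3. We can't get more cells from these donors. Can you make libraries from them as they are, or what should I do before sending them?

Yes, these should make good libraries. You have 500 to 1,200 ng of intact RNA per sample, and low 260/230 ratios are common in dilute TRIzol preps. The usual cause is residual guanidine, which poly(A) capture washes away.

Measure 1 µL of each by Qubit, since NanoDrop can overestimate. I'd then make stranded mRNA libraries in one batch from equal inputs, around 100 to 200 ng.

Check the six spectra too. A peak shifted toward 270 nm suggests phenol and justifies a bead or small-column cleanup, eluting in 15 µL. Try one first to check recovery, then treat all 18 alike. If yields are low, a low-input kit will work.

Send them on dry ice with donor and treatment labels, flag the six, and keep 5 µL of each at −80 °C.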